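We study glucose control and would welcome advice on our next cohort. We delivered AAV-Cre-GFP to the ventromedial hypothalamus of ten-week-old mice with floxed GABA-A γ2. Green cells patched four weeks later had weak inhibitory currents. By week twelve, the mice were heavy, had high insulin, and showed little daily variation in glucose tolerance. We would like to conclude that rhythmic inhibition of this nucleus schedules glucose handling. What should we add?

Weight gain with high insulin is also the classic result of destroying the ventromedial hypothalamus, and your cellular validation precedes that phenotype by eight weeks. Adult γ2 deletion can appear to be clean disinhibition at four weeks, then kill neurons by eight to twelve. Patching finds only survivors.

1. Add cell loss to your predicted mechanisms. A healthy developmental knockout would not exclude it, because early deletion may allow compensation.

2. Give priority to histology. Collect brains at four, eight and twelve weeks, stain for cleaved caspase-3, and count neurons with a marker such as NeuN, independently of GFP. Include Cre-injected wild types to detect vector toxicity.

3. Measure weight and daily glucose handling from the first weeks, and compare their onset with that of degeneration. Flat rhythms alone cannot distinguish dead neurons from living, unresponsive ones.

4. Test the rhythm by replacement. Combine the floxed allele with Rosa26 lox-stop-lox γ2, so that Cre exchanges the native gene for a constantly expressed copy. Inject adults, since developmental replacement can hide the effect.

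5. Validate that exchange. Protein should be near normal and constant across four times of day, inhibitory currents should persist without a day–night difference, and neurons should survive through your last glucose test. A flattened glucose rhythm would then support your hypothesis.

6. Separate responsiveness from mean activity by clamping activity low with Kir2.1 and high with NaChBac in separate groups. Check survival in each, since chronic excitation does not always kill. Compare c-Fos after fasting and after two hours of refeeding, first confirming that controls respond in your nucleus. If both clamps abolish the response and give the same phenotype, lost responsiveness is the likelier explanation.

The degeneration evidence is largely qualitative and comes from the paraventricular nucleus, with excitotoxicity only inferred. Your own sections must settle whether it happens here. If it does, you cannot assign the twelve-week phenotype specifically to signaling.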